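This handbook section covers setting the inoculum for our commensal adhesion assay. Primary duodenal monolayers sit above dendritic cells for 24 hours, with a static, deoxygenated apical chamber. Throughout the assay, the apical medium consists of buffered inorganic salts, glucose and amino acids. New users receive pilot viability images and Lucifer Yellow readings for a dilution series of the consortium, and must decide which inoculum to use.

1. Check the medium. When bile is present, it and the commensals can offset each other's damage, so separate tolerance tests can mislead. Our recipe contains no bile, so ordinary inoculum testing applies.
2. Compare each dilution with uninoculated hypoxic wells, because these show baseline death and leakage. Set margins from their replicate variation.
3. Reject inocula exceeding either margin, since that damage will recur in the assay.
4. Use a passing inoculum that gives measurable adhesion, and recheck each donor because tolerance varies.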